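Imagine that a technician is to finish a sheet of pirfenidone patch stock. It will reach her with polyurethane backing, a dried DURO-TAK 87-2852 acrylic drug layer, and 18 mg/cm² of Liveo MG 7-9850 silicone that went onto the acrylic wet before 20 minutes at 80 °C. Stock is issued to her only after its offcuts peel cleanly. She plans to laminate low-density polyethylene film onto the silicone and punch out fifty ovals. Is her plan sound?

Question 1. Under what circumstances does lamination spoil a patch made of these materials?

Answer. Lamination means pressing finished layers together. It spoils this pirfenidone patch when it is used to attach separately prepared silicone to the acrylic. The resulting bond is weak, so removing the patch leaves the silicone behind. That joint must be made by spreading liquid silicone over the dried acrylic and curing it there. With a 20-minute cure at 80 °C, the coat must also exceed 10 mg/cm², because lighter coats still separate.

Question 2. Which detail decides whether the technician faces that problem?

Answer. Her silicone will already have cured on the acrylic, at a weight comfortably above the limit. The joint that has to survive removal will therefore be complete, and its peel check passed, before she handles the sheet. Her roller adds only the polyethylene, which is a release liner. It protects the sticky face during storage and is discarded before application. A light, temporary bond is exactly what it needs, and rolling is the normal way to apply it.

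Question 3. What should she do, from receiving the sheet to packing the patches?

Answer. She should lay the cooled sheet on a clean, flat surface with the silicone facing up. Next she should cut a piece of polyethylene slightly larger than the sheet and align it along one edge. She should lower it gradually while advancing the roller, so that air escapes and no creases form. The film should not be stretched, since it would pull back and curl the patches. She can then trim the margins and punch through the covered stock, leaving the liner on each piece. Nothing in her plan needs changing, so she should roll on the liner, punch all fifty ovals and pack them.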